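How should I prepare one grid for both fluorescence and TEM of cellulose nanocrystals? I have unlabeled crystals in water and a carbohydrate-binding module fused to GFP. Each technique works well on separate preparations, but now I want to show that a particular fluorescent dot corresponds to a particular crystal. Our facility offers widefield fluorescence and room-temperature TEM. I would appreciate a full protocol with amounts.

Your two images will be taken on opposite sides of a drying step. Fluorescence has to precede the damaging electron beam, and GFP loses much of its brightness when dried. Yet as a wet grid dries for TEM, crystals wander and aggregate. Fiducial beads cannot undo those individual movements.

The essential step is to embed the crystals in 1% gelatin before any imaging. They then stay dispersed, fluorescent and in place, and TEM can still resolve them.

1. Incubate crystals at 0.002 mg/mL with 0.05 mg/mL of your GFP module for 30 minutes at room temperature.
2. Add an equal mass of 2% gelatin, using roughly 50 µL of each liquid. Food-grade gelatin is fine.
3. Keep the tube at 45 °C for 15 minutes, then bring it back to room temperature.
4. Pipette 5 µL onto a Formvar/carbon finder grid. Blot away the excess after 2 minutes.
5. Image promptly through a GFP or FITC filter, using 10× for the map and a 40×/0.95 air objective for individual dots. Note landmarks and work inside the openings, since the bars can contribute background.
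6. When the grid is dry, relocate the dots by TEM. Do not wash or stain it, because rewetting may shift the crystals.

Accept a match only when the surrounding pattern agrees too. Light resolves about 200 nm at best, so let TEM decide whether a dot is one crystal. If dots overlap, dilute the crystals, and if electron contrast is weak, try blotting more thoroughly.

Include a blank containing only gelatin. Compare dimensions with a separate, negatively stained grid without gelatin, and use that grid for sizing, as lengths can come out greater in gelatin.

The evidence is slim, and movement, signal loss and alignment error have not been quantified, so those checks matter. Success won't establish the fraction of crystals detected or sensitivity in tissue.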